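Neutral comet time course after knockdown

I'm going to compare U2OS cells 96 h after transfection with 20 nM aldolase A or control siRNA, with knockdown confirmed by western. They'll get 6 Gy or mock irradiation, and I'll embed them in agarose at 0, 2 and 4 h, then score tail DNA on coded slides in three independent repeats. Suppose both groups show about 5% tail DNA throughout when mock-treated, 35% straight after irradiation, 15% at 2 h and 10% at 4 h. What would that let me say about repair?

If you concluded that repair was normal and later proved wrong, I would look first at the interval between irradiation and lysis. Cells keep rejoining DNA during trypsinisation and embedding, and neither the western nor slide coding would reveal that. To conceal a real defect, though, handling would have to erase most of the damage or consistently favour one group. You have 30 percentage points of induced signal in both, followed by a clear decline, so this is unlikely with matched, cold handling.

Next I would ask whether the defect could lie in breaks that the assay barely sees. After subtracting the 5% background, a third of the signal remains at 2 h and a sixth at 4 h. A halving of the overall repair rate would put the 4 h value near 15% rather than 10%, which should be visible with reasonable precision. However, 6 Gy makes roughly 200 breaks, so ten extra persistent ones would add only about 1.5 points. That could easily go unnoticed, and homologous recombination is far from finished at 4 h. This limits the scope of your conclusion without undermining the measurement.

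Finally, aldolase A is abundant, and the residue after knockdown might be enough to do its job. A strong depletion at 96 h makes the test meaningful, but your claim applies to that level of depletion.

You could say that aldolase A knockdown did not detectably change baseline damage, initial damage or bulk break rejoining during the first 4 h after 6 Gy, with both groups clearing about 83% of the induced signal. That is a sound negative result and argues against a major defect in fast end joining. It leaves slow repair and repair accuracy open, which you could address with 24 h foci or pathway reporters if you want a broader claim.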